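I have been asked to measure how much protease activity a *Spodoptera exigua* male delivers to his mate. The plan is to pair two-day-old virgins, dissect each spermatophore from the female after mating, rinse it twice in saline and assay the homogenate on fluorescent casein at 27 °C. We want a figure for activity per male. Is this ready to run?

I would be assigning a total to one animal after collecting the sample from another. A bulk assay adds up everything present, whoever made it, and washing may leave some of the second source behind. Any female protease on these spermatophores would therefore go into his account. My figure could be too high, by an amount I can't estimate.

My instinct is that stopping the mating would leave me half a spermatophore. In this species that is wrong: a male separated after five minutes completes it by himself. Nor should I expect it to be inert. One accessory gland protein is known to be cut even then, which points to a protease of his own, though that doesn't guarantee a casein signal.

So I'll change the collection. I'll time coupling in the dark period, ease the pair apart at five minutes and keep him in a clean pot until it is complete. Pilot pairs will tell me how long that takes. I'll reject partial specimens, freeze the rest promptly, and omit inhibitors from the activity samples, assaying a few dissected spermatophores alongside.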